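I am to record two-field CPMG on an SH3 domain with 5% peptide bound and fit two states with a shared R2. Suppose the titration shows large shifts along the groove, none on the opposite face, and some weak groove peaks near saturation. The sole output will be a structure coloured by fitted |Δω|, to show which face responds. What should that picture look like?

Sharing R2 asserts something about the complex, and if the assertion is false, another parameter has to cover for it. In nucleotide competition on KRas, ignoring a slow step that probably belongs to the protein should similarly inflate the competitor's on-rate.

My weak peaks may well reflect exchange among bound conformations. That would raise bound R2, pull the fitted population down and make Kd too large, possibly tenfold. To mislead anyone, though, the error has to reach the quantity being reported. The fitted shift differences survive this problem, and my picture uses neither population nor affinity.

I expect a strongly coloured groove and a quiet opposite face, as in the titration. I will use the usual fit and map its |Δω| values onto the structure.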